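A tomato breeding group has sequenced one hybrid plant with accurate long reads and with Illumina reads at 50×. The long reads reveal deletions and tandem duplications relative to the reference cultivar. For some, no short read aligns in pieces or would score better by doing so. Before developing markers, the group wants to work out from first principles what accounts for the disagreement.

A short read reveals a junction only when two things happen: it covers sequence that distinguishes the alleles, and it is sequenced well enough to show the difference. Support therefore scales roughly as the informative fraction of positions multiplied by the number of good junction reads. A product near zero cannot tell us which factor is small, so each must be measured.

1. Both factors depend on the true allele. A consensus error looks novel and also makes correct reads mismatch. Choose variants at least 4 kb apart, separate long reads by allele, and assemble with 2 kb flanks. Demand one structural variant of the expected size, at least three closely matching spanning reads, and no residual variants.

2. Reads can start anywhere, so enumerate all W read-length windows crossing a breakpoint. Align each to the local reference and to that reference with only the variant introduced, which prevents nearby substitutions from earning credit. If B windows favour the edited sequence, expected support is ES = B/W.

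3. At genome depth D, a heterozygous junction should receive about D/2 reads, here 25, before errors. Measure what survives by mapping real reads to the allele and counting those, N, that cross without mismatches or indels. Ordinary depth includes faulty reads and other repeat copies. Supported variants supply the realistic baseline for N.

4. Cross-tabulate ES and N for each variant type and report the fractions. ES below 0.3 means the first factor is small. ES of at least 0.5 with N below about five implicates the second. Both can be small. If neither is, inspect alignment and calling thresholds, because ES credits even tiny gains.

5. Simulation restores the second factor while leaving the first unchanged. Given an accurate assembly, generate reads of matching length and depth. If sequencing was responsible, high-ES variants should acquire support.

In humans, roughly three quarters of unsupported duplications have high ES, generally with very low N. That proportion is not established for tomato, and N alone cannot separate dropout, base errors and mismapping.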